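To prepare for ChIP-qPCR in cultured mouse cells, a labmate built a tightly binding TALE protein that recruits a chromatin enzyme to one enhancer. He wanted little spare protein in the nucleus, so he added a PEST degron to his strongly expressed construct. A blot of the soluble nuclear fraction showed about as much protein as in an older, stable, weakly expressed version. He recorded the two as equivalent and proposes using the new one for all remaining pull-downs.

Occupancy depends on how fast bound molecules are lost, and degradation counts as loss just as dissociation does. The blot therefore cannot establish equivalence. In Kd,app = (koff + kdeg)/kon, a tight binder's dissociation rate, koff, is small, so the degradation rate, kdeg, can dominate while the association rate, kon, stays unchanged. The enhancer could be largely empty. He should keep the stable version and limit spare protein through its weak promoter. Support for this comes from yeast LacI, so he should measure the difference by running ChIP on both versions at matched soluble levels.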